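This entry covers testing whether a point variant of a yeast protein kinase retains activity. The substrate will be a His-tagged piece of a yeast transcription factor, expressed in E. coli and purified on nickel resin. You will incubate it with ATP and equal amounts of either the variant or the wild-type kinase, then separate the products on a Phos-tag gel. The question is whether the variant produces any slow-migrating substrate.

1. Incubate portions of the purified substrate with and without alkaline phosphatase. Even a protein lacking a kinase domain may leave E. coli phosphorylated, and the resulting band would make a dead variant look active.
2. Run both portions on a Phos-tag gel, with an ordinary gel to check loading. A slow band that collapses into the fast one indicates existing phosphate. A single, unmoved band clears the batch for use.
3. If phosphate is present, treat the batch with alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. This increases the unphosphorylated form.
4. Remove the phosphatase, for example by Ni-NTA repurification and dialysis, because carryover would oppose the kinase.
5. Include a reaction stopped at time zero and one without kinase, since some phosphate may survive treatment.
6. Calculate slow/(slow + fast) for each lane and subtract the time-zero value. Call the variant active only if its shifted fraction rises reproducibly above both controls.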